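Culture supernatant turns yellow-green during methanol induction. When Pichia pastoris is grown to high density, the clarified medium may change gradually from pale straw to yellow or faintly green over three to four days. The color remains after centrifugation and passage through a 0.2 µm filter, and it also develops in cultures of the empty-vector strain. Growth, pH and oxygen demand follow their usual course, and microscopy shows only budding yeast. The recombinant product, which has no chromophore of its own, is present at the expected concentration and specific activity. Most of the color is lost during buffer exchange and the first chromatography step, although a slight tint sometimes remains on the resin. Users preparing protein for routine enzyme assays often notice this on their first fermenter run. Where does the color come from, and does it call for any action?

The color is most likely riboflavin and related flavins released by the yeast, and it needs no corrective action. Methanol-grown Pichia makes large amounts of alcohol oxidase, an FAD-containing enzyme, so flavin synthesis rises and some accumulates in the medium. Other small pigments may contribute, and yellowing or greening is familiar in dense methanol-fed cultures.

Its appearance with the empty vector shows that it comes from the host, while normal growth, microscopy and specific activity give no reason to suspect contamination or damaged product. For confirmation, flavins fluoresce yellow-green under long-wave UV light and absorb near 370 and 445 nm.

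Carry on with the usual purification, keeping a few practical points in mind:

- Pigments can inflate A280 readings and interfere with fluorescence or colorimetric assays, so desalt crude samples or use an empty-vector supernatant treated the same way as the blank.
- Flavins generate reactive oxygen species in light, so store the supernatant cold and dark.
- Tinted resin can be cleaned by the manufacturer's procedure, typically 1 to 2 M NaCl followed by 0.5 M NaOH for compatible ion exchangers. A faint stain is harmless if capacity and back pressure are unchanged.

If a colorless preparation is ever required, more diafiltration before loading or a final size exclusion step usually removes most of the remainder. For routine enzyme assays, the present procedure is sufficient.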